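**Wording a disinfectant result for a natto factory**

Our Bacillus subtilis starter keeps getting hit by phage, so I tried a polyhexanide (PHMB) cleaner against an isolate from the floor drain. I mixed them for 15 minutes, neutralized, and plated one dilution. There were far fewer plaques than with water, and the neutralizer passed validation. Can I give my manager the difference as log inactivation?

**Best answer:** Not yet, because those phages may be intact and merely stuck together. PHMB can cause this, and a cluster counts only once. Passing validation just shows that quenched cleaner doesn't disturb the assay.

Repeat with samples spanning 2 to 30 minutes, plating a full tenfold series from each. Do plaques drop about tenfold per step? Do titers hold or decline with time, allowing for control scatter? If you keep seeing erratic ups and downs, suspect clustering and say inactivation cannot be quantified. Even tidy results establish only fewer plaque-forming units, as clusters can persist.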